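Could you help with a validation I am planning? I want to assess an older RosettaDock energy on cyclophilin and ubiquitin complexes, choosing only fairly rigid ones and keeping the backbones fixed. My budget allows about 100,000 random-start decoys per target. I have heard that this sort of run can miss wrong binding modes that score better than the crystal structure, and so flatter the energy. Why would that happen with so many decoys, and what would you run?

It does happen at that scale. The flattery comes from an unequal contest, in which you supply the native's location but the program must locate every rival. Why it misses them is less certain. Probably each short search stays near its starting pose, and the subsequent refinement is only local. Alternatively, the searches may reach the right regions and optimise them poorly.

I would spend your budget on ReplicaDock, which reaches lower refined energies for similar cost and often uncovers the missing funnels. Don't simply add temperature swaps to your current script. The protocol also differs in length, moves, constraints and pose selection, so reproduce it in full before altering anything.

1. Launch four low-resolution trajectories per target, each lasting five million unbiased Monte Carlo steps. Set three temperatures covering bound through unbound states, aiming for about 25% exchange, with swap attempts and saved poses at 1,000-step intervals.
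2. Apply an encounter constraint with an 8 Å gap throughout. In two of the four trajectories, cap the contact reward at −10 Rosetta units.
3. Remove the hottest level and poses whose interchain_cen exceeds 10, and nothing else. Refine all of the approximately 36,000 survivors.
4. Align your unbound monomers to the crystal complex and give them 1,000 refinements with the same settings. Overlay the two sets on axes of interface energy and interface RMSD.
5. Where a populated wrong funnel undercuts the native, repeat the comparison with bound backbones and matched refinement effort, to rule out a handicap to the native.

Mark a target as failed if that funnel is still clearly deeper. Since even this search can overlook a basin, mark it as provisionally passed if the native remains lowest with unbound backbones and independent trajectories with matching cap settings populate the same regions. Mark the others inconclusive.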